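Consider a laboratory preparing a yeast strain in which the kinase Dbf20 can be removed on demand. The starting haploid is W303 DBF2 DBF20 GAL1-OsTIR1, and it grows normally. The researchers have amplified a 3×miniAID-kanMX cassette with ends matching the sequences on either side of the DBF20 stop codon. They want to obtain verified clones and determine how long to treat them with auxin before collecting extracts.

Before tagging any protein, ask whether the cell could survive if the tag impaired it. Trouble arises when an already weakened protein supplies all of an essential activity. In dbf2-2 dbf20Δ cells, for example, tagging dbf2-2 with either one or three miniAID repeats is lethal without induction, and the downstream bypass CDC14-TAB6-1 has to be installed first.

Here the target is Dbf20, and DBF2 is wild type. Such cells tolerate complete deletion of DBF20, so loss of activity through tagging poses no threat to survival. Ordinary direct tagging is appropriate. Adding a bypass would only disturb Cdc14 regulation needlessly.

1. Transform the cassette into the starting strain by the lithium acetate method. Let the cells recover in YPD for about three hours, and then select on YPD with G418.
2. Streak several transformants to single colonies. Confirm both integration junctions by PCR, and sequence the fusion to verify the reading frame.
3. Detect the fusion by western blotting, using the untagged parent to identify nonspecific bands.
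4. Spot the clones and parent at 30°C on YPD and on 2% raffinose, 1% galactose medium with and without 0.1–0.25 mM indoleacetic acid. Growth is expected on every plate, because Dbf2 continues to supply the essential function.
5. Freeze at least two independent clones with their full genotypes.
6. Grow a culture in raffinose at the intended experimental temperature and induce OsTIR1 with galactose. Divide it between auxin and solvent treatments, and take samples over about two hours.
7. Blot these samples with a loading control. Choose the earliest time at which the fusion has reached its lowest level, and note any remaining signal.

In later experiments, treat the untagged parent with the same sugar and auxin to reveal effects of the medium. Continued growth on auxin is no reason to reject a clone, since depletion in this strain is judged from the protein itself.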